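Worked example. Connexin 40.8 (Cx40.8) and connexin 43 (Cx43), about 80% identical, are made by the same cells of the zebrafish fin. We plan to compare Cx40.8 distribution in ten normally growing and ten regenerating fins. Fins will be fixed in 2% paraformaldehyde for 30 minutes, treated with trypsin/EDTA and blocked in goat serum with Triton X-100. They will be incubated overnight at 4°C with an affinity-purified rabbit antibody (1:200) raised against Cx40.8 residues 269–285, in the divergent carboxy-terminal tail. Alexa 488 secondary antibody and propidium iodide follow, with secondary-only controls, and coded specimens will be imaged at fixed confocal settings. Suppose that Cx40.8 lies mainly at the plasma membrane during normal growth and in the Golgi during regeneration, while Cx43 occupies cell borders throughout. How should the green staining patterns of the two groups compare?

I picture myself as a Cx40.8 molecule, sitting either in the plasma membrane of a growing fin or in the Golgi of a regenerating one. When the fin is collected, could I move before being fixed? Connexins turn over in hours, whereas formaldehyde enters this thin tissue in minutes, so prompt fixation should catch me where I was.

Then trypsin arrives. My tail faces the cytoplasm and is now cross-linked to its surroundings, which gives it some protection while the tissue is loosened. Digestion would have to remove my epitope from one compartment selectively to fake a relocation, and overdigestion would more likely dim both groups. Triton then opens the membranes, and the antibody has all night to reach me in either place.

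Might it bind my relative Cx43 instead? If it did so strongly, cell borders would glow in both groups, and the secondary-only control would not reveal why. But our 80% overall identity says little about a 17-residue peptide chosen from the region where we differ, and the antibody is affinity-purified. Binding strong enough to obscure my pattern is unlikely. Dark borders in regenerating fins, where Cx43 is still present, would themselves argue against it.

I therefore expect the groups to differ clearly. Normally growing fins should show green outlines or puncta along cell borders. Regenerating fins should show compact green patches or crescents beside the propidium iodide-stained nuclei, with little border signal. The difference lies in where the signal is, and total brightness need not change.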